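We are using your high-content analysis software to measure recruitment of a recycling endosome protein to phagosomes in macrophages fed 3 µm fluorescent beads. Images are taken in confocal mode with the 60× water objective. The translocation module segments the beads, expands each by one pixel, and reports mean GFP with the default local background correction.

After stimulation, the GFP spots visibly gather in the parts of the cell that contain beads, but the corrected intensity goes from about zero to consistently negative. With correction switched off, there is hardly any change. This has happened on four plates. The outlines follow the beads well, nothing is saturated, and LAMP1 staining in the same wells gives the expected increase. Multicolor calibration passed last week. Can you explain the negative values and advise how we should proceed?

The likeliest explanation is that GFP-positive endosomes are gathering in the region used to estimate local background. This lies just outside each bead mask, so when it brightens and the signal inside stays constant, the corrected value turns negative.

Your flat uncorrected signal suggests that the endosomes approach phagosomes without delivering much protein to their membrane. The LAMP1 increase supports this, because it shows that the mask can detect membrane recruitment.

To check, overlay the background regions on a few stimulated cells and see whether they contain the spots. Then reanalyze your existing plates with local correction off, subtracting a cell-free background instead. Measure GFP in a narrow ring at the bead edge and in successive 0.5 µm bands out to about 3 µm, excluding neighboring beads and extracellular space. Normalize to each cell's mean GFP, use LAMP1 to locate the membrane, and summarize by well.

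A GFP peak coinciding with LAMP1 would support recruitment that was diluted by averaging over the bead interior. A peak farther out should be reported as endosome accumulation around phagosomes. Avoid simply enlarging the mask, which would merge the two.

If you see only accumulation, try earlier time points or live imaging, since recruitment can be brief. Separating tightly docked vesicles from the membrane itself may require super-resolution imaging or immuno-EM.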